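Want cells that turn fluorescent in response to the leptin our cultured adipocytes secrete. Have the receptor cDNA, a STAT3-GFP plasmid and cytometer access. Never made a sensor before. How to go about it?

I'd put the receptor and reporter into HEK293 cells, which already have JAK2 and STAT3, and test them transiently before making a stable line. First check that your cDNA is the long isoform, LepRb, since the short forms don't activate STAT3. Also check that the plasmid has STAT3 response elements driving GFP. A STAT3-GFP fusion only moves into the nucleus, which an ordinary cytometer can't see.

Transfect a 24-well plate with about 500 ng DNA per well, starting with 100 ng receptor, 350 ng reporter and 50 ng constitutive mCherry. The next day, change to 0.5% serum and add recombinant leptin at 0.1 to 1,000 ng/mL. After 18 to 24 hours, measure median GFP in live, single, mCherry-positive cells. Include untreated and no-receptor wells, plus 10 ng/mL human LIF to test the reporter. If LIF works but leptin doesn't, check receptor expression.

Once it responds, even if only at high doses, make a stable line by antibiotic selection or lentivirus. Transient transfection can greatly understate sensitivity, probably because plasmid copy number varies between cells. The gain from integration is hard to predict, so repeat the dose response in the selected pool. Sort bright cells after leptin, rest them for a week, then sort those that are dim without it. Compare a dozen or so clones for sensitivity and fold induction, and freeze the best early. Allow two to three months.

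Collect medium from mature adipocytes over 24 to 48 hours, spin it, and test several dilutions against standards in matching unconditioned medium. Adipocytes also secrete IL-6 family cytokines that activate STAT3, so always run reporter cells lacking LepRb and confirm that a leptin-neutralising antibody removes the signal.

Before investing in clones, measure your medium once by leptin ELISA. Cultured adipocytes, especially 3T3-L1, often make little, and your sensor may need around 1 ng/mL or more. If levels are below what the stable pool detects, condition a smaller volume, concentrate with a 3 kDa filter, or switch to the more sensitive STAT3 luciferase readout.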